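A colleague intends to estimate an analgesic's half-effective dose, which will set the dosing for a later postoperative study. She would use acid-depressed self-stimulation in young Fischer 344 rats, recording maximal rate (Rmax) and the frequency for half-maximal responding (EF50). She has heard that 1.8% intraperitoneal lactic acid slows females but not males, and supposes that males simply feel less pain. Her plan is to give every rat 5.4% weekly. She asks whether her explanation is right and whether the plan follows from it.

The effect she describes is real. In these rats, 1.8% reduces Rmax in females only, and males show a similar reduction at 5.4%, though they might need less. The reason is unsettled. Inflammation may depress behavior more readily in females, or the sexes may express similar pain differently. Indeed, 1.8% raises EF50 in males without doing so consistently in females, so she cannot conclude that males hurt less.

The main fault in her plan is giving females 5.4%. The evidence is limited, but a single injection may nearly abolish their responding, without full recovery in two weeks. That would harm them and distort every later point on her dose-response curve. Giving everyone 1.8% could instead leave no male curve to fit.

Laboratories differ in their results here, so she should check her own rats. She should first establish stable baselines, for example with both measures within 15% of their means over five sessions. A few animals of each sex should then receive saline, 0.9% and 1.8%, in that order, at 1 ml/kg on separate days, with both measures taken before and after injection. She should add small increments only where needed to get a partial drop, and never take females to 5.4%.

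Every rat must regain its original baseline before another test, since same-day percentages conceal lasting depression. Her positive control should be subcutaneous ketoprofen, 3 mg/kg, given 30 minutes before acid, which counters the fall in Rmax in both sexes.

If the pilot finds a concentration that depresses both sexes similarly, partially and reversibly, she should build her curves on it. Failing that, she can try one concentration per sex, matched for Rmax drop. Because sex and stimulus strength would then be confounded, she should fit the curves separately and carry two dose estimates into planning the postoperative study.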